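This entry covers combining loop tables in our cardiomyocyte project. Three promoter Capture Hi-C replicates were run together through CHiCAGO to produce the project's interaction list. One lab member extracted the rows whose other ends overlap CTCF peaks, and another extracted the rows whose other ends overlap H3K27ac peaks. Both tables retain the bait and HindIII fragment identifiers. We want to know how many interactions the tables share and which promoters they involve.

Use an ordinary exact join on bait and other-end identifiers.

That choice would need rethinking for replicates called separately, because sparse sampling often places the same loop on different fragments. Exact agreement then ranges from below 10% with ChiCMaxima to around 50% with GOTHiC, and it does not rank loop quality. The remedy is to choose a tolerance from nearest-call distances, usually 20 kb, at the cost of resolving individual enhancers. Findings differ among labs, so measure the benefit on your own libraries when that case comes up.

Our two tables were both filtered from one joint list. Each interaction received its coordinates once and carries them into either table.

1. **Confirm that every row appears in the current project list.** This catches outdated exports and identifiers altered by spreadsheet software.

2. **Reduce each table to unique bait and other-end pairs.** A fragment overlapping two ChIP peaks may have been written twice, which would inflate the joined count.

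3. **Join on both identifiers, with no distance allowance.** Neighboring fragments are separate entries in the source list. Merging them could label an interaction as carrying both marks when each mark lies on a different fragment.

4. **Count the shared, CTCF-only and H3K27ac-only pairs.** Shared and exclusive counts should add up to each table's size, which provides a quick test of the join.

5. **State the denominator with each percentage.** Divide the shared count by each table's size in turn, since the two fractions answer different questions.

6. **List the distinct baits among the shared pairs and attach their gene names.** One promoter can have several interactions, and one bait can cover several promoters.

7. **Read a small overlap at face value.** It means that few called other ends overlap both peak sets. It says nothing about agreement among the three libraries, which this join does not compare.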